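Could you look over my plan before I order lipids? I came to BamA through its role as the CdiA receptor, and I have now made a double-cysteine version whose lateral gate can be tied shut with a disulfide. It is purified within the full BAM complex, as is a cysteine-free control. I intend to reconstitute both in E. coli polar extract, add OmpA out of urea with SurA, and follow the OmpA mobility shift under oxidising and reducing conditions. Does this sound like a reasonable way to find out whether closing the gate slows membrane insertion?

Yes, order the polar extract. It would be the wrong lipid if you were following CdiA insertion and self-cleavage, because CdiA seems to bypass the gate and enter the bilayer itself, and that calls for a short saturated phosphatidylcholine, ideally DMPC. Your substrate is OmpA, whose insertion BAM catalyses. The precedent for using extract comes from that very reaction, so it applies directly. Slow spontaneous folding in extract is also useful for your comparison.

1. Reconstitute the double-cysteine and control complexes in parallel, using one lipid batch and the same protein-to-lipid ratio. Take a protein-free sample through the same detergent removal.
2. Run the recovered vesicles on a gel to confirm that all the subunits are present, and adjust the samples to equal BAM concentrations.
3. Divide each preparation in two. Treat one half with a mild oxidant and the other with DTT. Check disulfide formation on a non-reducing gel, since any unlinked BamA will contribute activity.
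4. Dilute OmpA from urea into buffer containing excess SurA, then add the vesicles. Keep the final urea concentration and temperature identical throughout. OmpA has its own cysteine pair in the periplasmic domain, so a cysteine-free version or the barrel domain alone will simplify the gels.
5. Withdraw samples from the first few minutes until the control levels off, stopping each in SDS sample buffer. Run them unboiled, with one boiled sample to mark the unfolded position.
6. Calculate folded/(folded + unfolded) at each time and fit the rates. Repeat with independent reconstitutions.

If gate opening matters, the oxidised double-cysteine complex should fold OmpA more slowly and recover on reduction. The cysteine-free complex should be largely indifferent to either treatment, and empty vesicles should give little folded product. If the mutant remains slow in DTT, check that reduction was complete, then consider whether the substitutions themselves have impaired it.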